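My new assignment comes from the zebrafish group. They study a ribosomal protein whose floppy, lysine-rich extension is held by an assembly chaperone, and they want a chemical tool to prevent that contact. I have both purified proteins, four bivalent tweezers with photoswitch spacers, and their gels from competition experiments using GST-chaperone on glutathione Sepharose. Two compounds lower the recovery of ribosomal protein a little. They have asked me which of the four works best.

A pull-down band counts everything that stays on the beads, so it measures inhibition only if the compound leaves the resin alone. Tweezers like these can bind glutathione Sepharose. That could remove them from solution or anchor the prey, making a strong blocker look useless.

I'll begin by incubating bait-free beads with ribosomal protein and each compound. If yellow colour survives washing or prey retention rises, I'll reject that pull-down and keep the compound.

The real comparison will use fluorescence anisotropy, so I need to order a Cy5-labelled peptide covering the extension now. Titrating chaperone into 50 nM peptide in PBS until it saturates will give my baseline KD.

Next I'll preincubate fresh peptide with each tweezer at one soluble concentration, initially 20 µM. I'll prepare E with 520 nm light and Z with 365 nm light, checking that these suit our switches. Chaperone goes in last, because a tight complex may resist displacement. Its stock will contain the same peptide and tweezer concentrations. Order shouldn't matter at equilibrium, so I'll fix the timing and watch for drift.

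I'll fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with S = F + x + KD. Here F and x are total peptide and chaperone, while r0 and rmax are the anisotropies without chaperone and at saturation.

My ranking is apparent KD divided by baseline KD. A useful blocker might shift it tenfold or more, and anything indistinguishable from solvent goes. Without a plateau, I'll extend the titration, compare confidence intervals and accept ties. I'll also record total intensity, run free dye and check aggregation, since quenching alone proves no competition.

Support for this approach comes from a single protein pair, and my peptide may miss whole-protein effects. I'll seek confirmation with full-length pull-downs for compounds that pass the bead check.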